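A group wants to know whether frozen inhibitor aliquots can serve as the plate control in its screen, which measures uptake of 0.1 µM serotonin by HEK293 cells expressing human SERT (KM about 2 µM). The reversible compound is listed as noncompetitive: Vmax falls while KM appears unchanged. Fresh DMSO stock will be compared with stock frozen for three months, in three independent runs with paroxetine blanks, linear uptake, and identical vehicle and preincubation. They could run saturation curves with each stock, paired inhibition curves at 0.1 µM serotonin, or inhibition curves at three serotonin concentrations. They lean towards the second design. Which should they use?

Your wells register the serotonin accumulated over a fixed time, and you want a match between stocks to mean that the frozen aliquots will control the screen as well as fresh compound does. For that to follow, the signal has to reflect SERT transport rate, the rate has to respond to the amount of active inhibitor, and any difference has to come from the stock. Paroxetine blanks and linear uptake secure the first step. Identical vehicle and preincubation, with pairing across three independent runs, take care of the last.

The middle step might seem to rest on the noncompetitive label, which you have taken on trust. At 0.1 µM serotonin, a twentieth of KM, uptake essentially reports Vmax divided by KM, so you cannot tell a fall in one from a rise in the other. But you don't need to. A pure noncompetitive inhibitor removes the same fraction of uptake at every substrate concentration, so its effect is fully visible here. Even if the compound were really competitive, its IC50 would lie only about five percent above its Ki. Either way, losing half the active material in the freezer would roughly double the apparent IC50.

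Such a loss could hide if you tested only a saturating dose, since both stocks might still abolish uptake. Full inhibition curves rule that out by passing through the range where uptake is most sensitive to concentration. Precipitation or dilution by absorbed water would appear there too. A breakdown product with equal potency could go unnoticed, so matching curves would not prove chemical purity, but the aliquots would still be doing the job you need from them.

Saturation curves would spend most of their wells on mechanism, at serotonin concentrations the screen never uses. Inhibition curves at three concentrations would roughly triple the work, and you would still base the decision on the 0.1 µM result.

Use the paired inhibition curves at 0.1 µM serotonin, which compare potency and maximal inhibition under exactly the conditions in which the control must perform.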